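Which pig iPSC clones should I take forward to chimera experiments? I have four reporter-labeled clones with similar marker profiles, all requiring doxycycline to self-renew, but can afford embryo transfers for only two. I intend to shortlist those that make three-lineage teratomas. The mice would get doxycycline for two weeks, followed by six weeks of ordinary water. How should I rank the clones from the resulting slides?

A short pulse followed by a long wait is the natural design, but it could make you discard capable clones. Even a well-established graft may rely on the transgenes. Its diameter can halve in the first week without doxycycline, costing nearly 90% of its volume, so your ranking might mostly reflect which grafts left enough tissue to examine.

Fix the schedule before you rank anything. Steps 3 and 4 matter most.

1. Maintain cultures in 2 µg/mL doxycycline until collection. Inject 1.5 million cells subcutaneously into NOD-SCID mice, which can work without matrix.
2. Start 2 mg/mL doxycycline water at injection. Use six or more mice per group, since perhaps half will develop tumors, which may take two to four weeks to appear. Follow an undosed group for the same total time.
3. Keep dosing until each tumor is close to 10 mm, within your welfare limits. Reserve about seven weeks, but let the calipers decide.
4. Give plain water, measure every day, and harvest seven days later. Bring that forward if the diameter halves or drops to 5 mm. Do not hold out for regrowth.
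5. Supplement histology with βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. These can reveal lineages that morphology misses. Count only signal overlapping your reporter, to exclude mouse tissue.

Shortlist clones showing all three layers, but understand that passing demonstrates differentiation after transgene-supported growth. It does not prove complete reprogramming, and a passing clone may contribute nothing detectable to a fetus.

The timings rest on a single, karyotypically abnormal line, and some lines form no tumors even with doxycycline. It is also unsettled whether withdrawal is needed for differentiation or would eventually eliminate the graft. If you want more mature tissue, pilot longer withdrawal in extra mice and choose the harvest day from their shrinkage curves.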